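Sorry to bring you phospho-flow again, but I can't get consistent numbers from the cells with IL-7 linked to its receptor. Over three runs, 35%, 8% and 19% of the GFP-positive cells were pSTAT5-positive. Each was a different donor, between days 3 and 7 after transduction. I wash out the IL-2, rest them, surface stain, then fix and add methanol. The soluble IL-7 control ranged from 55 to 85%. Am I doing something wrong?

The one thing I'd change first is surface staining before fixation. STAT5 phosphorylation can decay within minutes, and staining and washing introduce variable time and temperature, even with a tethered ligand. Fix straight from the incubator by adding an equal volume of warm 4% formaldehyde for ten minutes, then permeabilize in ice-cold 90% methanol for at least 30 minutes. Stain afterward with methanol-compatible clones, adding anti-GFP if the GFP signal fades.

The next suspect is timing. Between days 3 and 7, fusion expression is still settling and the cells are coming down from activation. Activation also lowers endogenous IL-7 receptor, which could explain your variable control. Pick one day, ideally day 7, remove any beads, wash three times and use the same overnight rest without cytokine.

Some of the spread may be real donor variation, but at present you can't separate donor from day or run. Split one donor's cells and compare your current method with fixing first, in triplicate. Then fix all three donors on the same day after transduction, store them in methanol at -80°C and stain them together.

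Include rested empty vector cells and a 15-minute pulse of 10 ng/mL IL-7 for each donor. Compare median pSTAT5 within matched GFP gates, because a modest shift near the threshold can swing percent positive dramatically. That's worth trying on your existing files today.

If the signal stays low after all that and GFP-positive cells don't enrich without cytokine, try other linkers and include a weaker IL-7 variant. A weak IL-2 variant can sustain signaling better than a potent one when tethered, though that may not hold for IL-7.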